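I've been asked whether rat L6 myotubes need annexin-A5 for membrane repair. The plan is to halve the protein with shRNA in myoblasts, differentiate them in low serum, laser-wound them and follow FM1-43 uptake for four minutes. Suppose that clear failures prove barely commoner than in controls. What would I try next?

I'd have inspected the cells before their ordeal was over, and things that pass early inspection can give way later. Microchannels cast in a water-softening polymer look excellent off the mould, then lose much of their depth during sealing. My cells might likewise escape being called failures and still die, making the annexin seem dispensable.

In human myotubes, partial depletion of the related annexin-A6 can make roughly half the traces unclassifiable, probably through uneven residual protein. Labs disagree, and mine are rat cells, so I need to check.

Next, then, I'd map targets on gridded dishes and score each as attached or missing at one hour, whatever its trace, against scrambled controls. Unwounded neighbours must stay put for losses to count. If depleted myoblasts fuse poorly, I'll transduce eight hours after starting differentiation.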